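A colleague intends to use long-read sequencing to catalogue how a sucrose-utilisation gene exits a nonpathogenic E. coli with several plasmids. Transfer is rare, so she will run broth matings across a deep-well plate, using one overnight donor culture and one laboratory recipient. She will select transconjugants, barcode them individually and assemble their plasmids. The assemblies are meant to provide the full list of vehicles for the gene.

Long reads will resolve the plasmids she recovers, but they cannot reveal products that her recipient never yields. When a gene rarely transfers from a multi-plasmid donor, the dominant product can differ from one recipient to the next. A whole plate of matching assemblies could therefore miss a route. Her wells also share one culture, so a single early rearrangement could appear throughout.

The recipient effect is known from agar matings of one Salmonella IncA/C–IncX1 donor. It isn't established in broth, and outcomes differ among laboratories, so her design should test for it.

She should rearrange the plate with four independent donor cultures as rows and several recipients as columns, linking every barcode to its well. She can then classify the assemblies by size, replicons and gene location. A pattern by row calls for additional independent matings. A pattern by column means keeping several recipients.

I recommend proceeding with that layout and issuing one catalogue per recipient. Even if the catalogues are identical, she should present them as covering only those strains.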